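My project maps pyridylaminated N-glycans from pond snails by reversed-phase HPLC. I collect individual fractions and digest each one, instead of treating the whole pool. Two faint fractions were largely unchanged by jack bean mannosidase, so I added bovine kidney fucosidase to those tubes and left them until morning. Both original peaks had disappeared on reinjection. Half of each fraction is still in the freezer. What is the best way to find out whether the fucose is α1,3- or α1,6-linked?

Linkage work should wait, because you have yet to show that either fraction contains fucose. The mannosidase was still in those tubes, and your second enzyme may have supplied up to about 0.2% β-N-acetylglucosaminidase. With so little substrate and so much time, a blocking GlcNAc could be removed and the mannoses beneath it trimmed away. Isolating fractions or changing the column does nothing to prevent this.

Spend the frozen material as follows.

1. Take a mass spectrum of each fraction. Allow for the label, then fit the composition using 146.06 Da per fucose and 203.08 Da per GlcNAc.
2. Give one portion only glucosaminidase and another only fucosidase, and inject them alongside untreated material. A response to glucosaminidase points to a GlcNAc cap, though it does not exclude fucose.
3. Expose a similar amount of a capped, unfucosylated standard to your overnight fucosidase treatment. This tests the contamination idea, which is otherwise only plausible. If GlcNAc comes off, change to a recombinant enzyme.

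Pursue linkage only for a fraction whose mass includes fucose.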